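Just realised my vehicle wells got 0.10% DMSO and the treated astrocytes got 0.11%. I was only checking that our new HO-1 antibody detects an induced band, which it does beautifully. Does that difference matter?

No, it doesn't matter. Going from 0.10% to 0.11% DMSO is far too small a change to explain a clear HO-1 induction, and astrocytes generally tolerate both well. Your antibody detects an induced band, so provided it runs at about 32 kDa, the check has done its job. Note the actual percentages in your records and carry on without repeating it.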